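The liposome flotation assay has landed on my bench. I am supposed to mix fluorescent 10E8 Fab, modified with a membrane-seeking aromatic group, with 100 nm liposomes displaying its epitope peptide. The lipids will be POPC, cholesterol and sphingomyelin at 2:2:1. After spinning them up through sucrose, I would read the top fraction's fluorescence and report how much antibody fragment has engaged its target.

Anything stuck to lipid will float too. On giant vesicles of this composition, the conjugate binds without epitope. That isn't established for small liposomes, but if it carries over, I would overcount engagement. I'll therefore first float peptide-free liposomes with conjugated and unmodified Fab at my working dose. If both stay at background, my recipe stands. If the conjugate floats, I'll first try 1–5 mol% DSPE-PEG2000, the polymer-bearing lipid that suppresses this binding on giant vesicles. I'll adopt the lowest level that clears the blank, provided epitope-bearing liposomes still capture Fab.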